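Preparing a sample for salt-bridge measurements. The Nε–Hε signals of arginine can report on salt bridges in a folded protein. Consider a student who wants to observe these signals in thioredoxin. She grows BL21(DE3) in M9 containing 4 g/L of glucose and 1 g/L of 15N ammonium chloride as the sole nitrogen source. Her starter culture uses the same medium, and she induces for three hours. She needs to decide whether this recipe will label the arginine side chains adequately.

The standard recipe is sufficient. Dosing becomes troublesome when added labeled arginine competes with unlabeled arginine made by the cells. Incorporation then tends to stay low up to 40 mg/L and exceed 85% at 80–120 mg/L, about twice a biomass estimate, though experience varies and the dose should be tested.

Here, all nitrogen comes from labeled ammonium, so the arginine the cells make is itself labeled. The student should express and purify as usual, without an arginine supplement, and confirm near-complete enrichment from the intact mass.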